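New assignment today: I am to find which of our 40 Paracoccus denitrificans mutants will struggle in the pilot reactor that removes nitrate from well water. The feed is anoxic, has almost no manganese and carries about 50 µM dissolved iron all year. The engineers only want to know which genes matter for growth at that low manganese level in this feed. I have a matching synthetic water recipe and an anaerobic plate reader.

I would worry about added iron if I wanted every gene for coping with manganese scarcity, since even 1 µM can hide a sensitive mutant. But this feed always contains plenty of iron, so any rescue it provides belongs in my answer.

I will therefore omit only manganese, keep the other metals at feed levels, and compare against wells with manganese restored. Using blank-corrected optical densities before the plateau, I will divide mutant growth by wild-type growth. My hits will be strains whose ratio is below one and recovers with manganese.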